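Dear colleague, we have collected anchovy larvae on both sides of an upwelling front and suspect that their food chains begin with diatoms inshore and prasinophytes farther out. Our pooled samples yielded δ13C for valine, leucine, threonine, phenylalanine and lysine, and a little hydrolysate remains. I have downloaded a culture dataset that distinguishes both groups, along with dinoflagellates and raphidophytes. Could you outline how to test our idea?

Spend that hydrolysate on isoleucine. Simply cutting the culture dataset down to your five amino acids is likely to make diatoms and prasinophytes overlap. The amino acids are not interchangeable: a set of five lacking lysine can still resolve all four groups.

You can confirm the need before paying, which is sensible because the evidence is limited to one culture collection.

1. Prepare two versions of the culture data, one with your panel and one including isoleucine.
2. Within each version, subtract each sample's mean δ13C from its values, then discard one redundant column.
3. Fit linear discriminant models and compare how often cross-validation swaps diatoms and prasinophytes. Total accuracy can conceal this.
4. If isoleucine is needed, measure it, centre the larvae over all six, and classify them.

Should the rerun fail, report a combined diatom and prasinophyte source and compare individual centred amino acids across the front. In either case, flag larvae far from all cultures, because cyanobacteria are unrepresented, and treat labels as similarity only.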